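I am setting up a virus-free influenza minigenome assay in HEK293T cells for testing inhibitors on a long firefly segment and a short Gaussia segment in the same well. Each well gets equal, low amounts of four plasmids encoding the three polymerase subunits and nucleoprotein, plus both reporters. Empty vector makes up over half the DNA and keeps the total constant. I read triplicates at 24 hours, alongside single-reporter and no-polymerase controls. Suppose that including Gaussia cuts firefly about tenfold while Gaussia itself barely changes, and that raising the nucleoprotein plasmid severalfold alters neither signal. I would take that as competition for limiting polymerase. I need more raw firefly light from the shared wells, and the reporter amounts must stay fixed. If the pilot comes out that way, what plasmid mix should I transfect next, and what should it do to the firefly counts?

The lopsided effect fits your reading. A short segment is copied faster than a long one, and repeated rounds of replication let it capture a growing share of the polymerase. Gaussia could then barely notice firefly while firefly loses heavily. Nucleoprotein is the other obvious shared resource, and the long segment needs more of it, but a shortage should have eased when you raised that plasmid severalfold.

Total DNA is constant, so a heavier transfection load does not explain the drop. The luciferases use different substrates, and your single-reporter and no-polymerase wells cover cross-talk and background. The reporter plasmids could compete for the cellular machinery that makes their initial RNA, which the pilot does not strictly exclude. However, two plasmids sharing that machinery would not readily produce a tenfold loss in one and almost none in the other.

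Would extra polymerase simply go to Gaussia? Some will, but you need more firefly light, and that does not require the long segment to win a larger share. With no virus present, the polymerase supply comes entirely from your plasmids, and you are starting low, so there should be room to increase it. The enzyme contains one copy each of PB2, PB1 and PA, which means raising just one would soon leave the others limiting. The same logic extends to nucleoprotein, because the polymerase can only keep copying templates that are coated with it. Does the flat response to extra nucleoprotein mean there is a large reserve? It shows only that there is enough for the small amount of polymerase now present. More enzyme would raise the demand, and any shortfall would probably hurt the long segment most.

I would therefore transfect twice the original amount of all four plasmids, PB2, PB1, PA and nucleoprotein, with the reporters unchanged and empty vector reduced to hold total DNA constant. Raw firefly in the shared wells should go up, though I cannot say by how much or promise the full tenfold.

Run the original mix alongside and judge the result by the firefly counts themselves. There is limited evidence from experiments, rather than from anything in your pilot, that polymerase alone can reduce the light while improving the ratio normalised to single-reporter wells. A better ratio is therefore no evidence that you have gained the signal your inhibitor tests need.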